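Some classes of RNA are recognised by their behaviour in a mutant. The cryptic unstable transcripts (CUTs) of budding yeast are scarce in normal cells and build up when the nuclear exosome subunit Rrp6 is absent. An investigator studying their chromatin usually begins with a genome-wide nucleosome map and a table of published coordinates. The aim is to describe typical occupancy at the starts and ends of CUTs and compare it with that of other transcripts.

An average reflects everything put into it, including misclassified entries. Stable transcripts have nucleosome-depleted 3′ ends, so a catalogue containing some of them can show a shallow 3′ dip that most of its members lack. A doubtful fraction of around a fifth can be enough. The investigator should therefore establish which entries respond to loss of Rrp6 before interpreting any curve, unless the catalogue already rests on sensitive, comparable data.

Begin with replicated, strand-specific RNA-seq of wild-type and rrp6Δ cells in the relevant strain and conditions. Express coverage per ten million mapped reads, average the replicates, and calculate (mutant + 1)/(wild type + 1) for every nucleotide. An entry is confirmed when this ratio stays at roughly two or above. Conclusions should withstand modest changes in that threshold.

Where possible, derive fresh calls from the ratio using a hidden Markov model that favours long segments. Exclude snRNAs, snoRNAs, rRNAs and genotype artefacts. Merge same-strand fragments, starting with a 450 bp gap or choosing one by RT-PCR. Reject calls shorter than 100 nucleotides or in the lowest third of nonzero mutant coverage, and pair the remainder with catalogue entries overlapping by at least 25% of either length.

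Compare expression and fold change between the groups. Ample coverage without accumulation counts against membership, though it does not prove stability. Sparse coverage settles nothing.

The decisive step is to plot the complete, confirmed and unconfirmed sets separately. Use unscaled 500 bp windows around both ends, with coding genes and stable noncoding transcripts as references. A feature concentrated among unconfirmed entries should not be ascribed to CUTs. One retained by confirmed entries still requires checks for adjacent genes and nuclease bias.

Evidence on CUT 3′ chromatin is limited and establishes no mechanism. Check independently mapped ends and, ideally, a second strain. Because variable termination blurs profiles, report a flat trace as showing no well-defined 3′ depleted region.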